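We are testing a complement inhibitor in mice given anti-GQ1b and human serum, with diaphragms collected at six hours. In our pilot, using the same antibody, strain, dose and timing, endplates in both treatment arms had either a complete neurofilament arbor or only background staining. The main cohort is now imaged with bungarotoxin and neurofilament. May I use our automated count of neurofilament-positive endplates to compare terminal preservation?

Yes, your automated count suits this experiment. Such counts mislead when damaged neurofilament lingers as stained fragments, as it can a few hours after anti-GM1, because injured terminals then register as positive. Your matched pilot showed complete arbors or empty endplates in both arms. Under your conditions, injury clears the stain, and a positive endplate represents a preserved terminal.

Outline at least 100 endplates per mouse from the bungarotoxin channel. Set a background threshold using control tissue, lock it, and run the software on coded images acquired with identical settings. For every mouse, calculate 100 × positive endplates / total endplates. Compare the arms using mice as replicates, and give the difference with its confidence interval.

Make the usual checks that uninjured diaphragm is nearly fully occupied and that antibody deposition is similar in both arms. Complement deposition and respiratory measurements will help you interpret any protection. There is no need to add manual shape scoring to this cohort, although a change of antibody, strain, dose or collection time would call for a fresh pilot.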